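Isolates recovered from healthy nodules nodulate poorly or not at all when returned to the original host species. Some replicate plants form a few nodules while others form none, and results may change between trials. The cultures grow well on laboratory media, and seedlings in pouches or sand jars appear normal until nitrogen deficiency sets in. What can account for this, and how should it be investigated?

The likeliest explanation is that the isolates are non-nodulating nodule inhabitants, or mixtures containing only a few true rhizobia. Occasional nodules then come from that minority or from cross-contamination. Investigate in this order.

1. Check purity and identity. Restreak on Congo red yeast mannitol agar for 10 to 14 days, watching for slow colonies among fast or gummy ones. If single colonies keep giving two types, still suspect a mixture, since partners can stay together through streaking and nodule passage. Try vortexing a colony at maximum speed for five minutes in buffer with sodium deoxycholate, at a concentration both survive. Dilution-plate, check that each line breeds true, and test it alone on plants. Sequence 16S and test for nodC, remembering that primers can miss divergent genes.
2. Test the assay. Use at least six plants per isolate, uninoculated controls, and a proven strain or crushed fresh nodules as a positive control. Apply about 1 mL containing 100 million cells per seedling and score at four to six weeks. Nodulated negative controls indicate contamination.
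3. If positive controls also struggle, correct the conditions. Use nitrogen-free solution near pH 6.8, keep roots dark, moist and below about 28 °C, and match the original host genotype. Try vermiculite, since some legumes nodulate badly in pouches.
4. If only confirmed rhizobial isolates fail, suspect loss of symbiosis genes during subculture. Compare the earliest frozen stock with the current culture.

The sporadic nodules are a useful shortcut: reisolate from them and compare fingerprints with the inoculum by BOX-PCR. A different organism may be the real symbiont. If nothing nodulates reliably, trap fresh rhizobia from the original soil and freeze them as soon as they are pure.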